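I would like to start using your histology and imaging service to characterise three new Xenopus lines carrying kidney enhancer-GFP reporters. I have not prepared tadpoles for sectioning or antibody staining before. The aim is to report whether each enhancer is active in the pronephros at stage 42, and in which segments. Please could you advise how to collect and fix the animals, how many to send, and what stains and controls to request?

I would send about 20 GFP-positive tadpoles per line, ideally from two clutches, plus 10 non-transgenic siblings. If a line shows no GFP, send confirmed carriers instead. Request whole-mount antibody staining and confocal imaging first, since segments are easier to identify in an intact pronephros.

Stage by Nieuwkoop and Faber morphology rather than age, and photograph the live GFP. Euthanise in buffered MS-222 under your approved protocol, then fix in fresh MEMFA (0.1 M MOPS pH 7.4, 2 mM EGTA, 1 mM magnesium sulphate, 3.7% formaldehyde) for one to two hours at room temperature, rocking in a full 4 ml vial. Wash three times in PBS and send cold within a few days. Methanol is better for longer storage, but quenches native GFP.

Ask for chicken or rabbit anti-GFP with DAPI, plus 3G8 for proximal tubules and 4A6 for the intermediate, distal and connecting tubules. Both markers are mouse monoclonals, so splitting each batch between them is simplest. A far-red secondary for GFP helps avoid yolk autofluorescence. If overlap is unclear, request 12 µm transverse cryosections, and for finer segment boundaries, use in situ hybridisation.

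Controls should include the non-transgenic siblings, a no-primary sample and, if available, a known GFP-positive line and a promoter-only reporter. Send a few animals as a pilot first. Report how many show GFP in each segment, and confirm each pattern in an independent insertion before attributing it to the enhancer. Before scoring a GFP-negative segment as inactive, check that its marker looks as it does in the siblings, because a line with missing or altered target cells can make a working enhancer look silent. If the marker is also absent, check the staining and report that segment as inconclusive.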